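Plankton ecologists expect the symbiont Richelia to glow orange on a filter. In some blooms of the diatom Hemiaulus hauckii, for reasons unknown, it glows red like the surrounding chloroplasts, and inhabited cells are recorded as vacant.

Genome screens can likewise record Yersinia enterocolitica as lacking the gene ail when it is there, probably because the database holds too dissimilar a version. In both cases, failure to recognise a variant passes for absence.

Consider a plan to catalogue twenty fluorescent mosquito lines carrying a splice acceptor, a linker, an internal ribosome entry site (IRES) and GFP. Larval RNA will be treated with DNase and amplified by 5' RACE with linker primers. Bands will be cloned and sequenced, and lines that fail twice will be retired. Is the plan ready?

Here too, one recognition site decides presence, so variants without it will fail on every attempt. The linker primers act as the colour criterion or database entry, and the variant is an alternatively spliced transcript. As one mosquito construct shows, a cryptic acceptor just before the reporter can eliminate linker and IRES while fluorescence persists. The plan could therefore discard successful traps.

No change of technique is needed, because all fluorescence-producing transcripts share GFP's coding sequence. Put the reverse transcription primer 200–300 bases into it, the outer primer at 120–180 and the inner at 50–100. Clone unexpectedly short bands too. Take the junction from the sequence itself, checking that it follows an AG in the cassette and joins a host splice donor.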